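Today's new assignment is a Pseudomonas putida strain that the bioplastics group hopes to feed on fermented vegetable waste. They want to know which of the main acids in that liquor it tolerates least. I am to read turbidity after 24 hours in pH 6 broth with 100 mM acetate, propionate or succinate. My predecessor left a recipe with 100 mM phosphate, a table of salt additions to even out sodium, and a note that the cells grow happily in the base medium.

Above all, I must try every acid at several buffer strengths, including none. The note only tells me that phosphate is tolerable by itself. Combined with an acid, it could turn modest inhibition into no growth, or make a helpful acid look harmful, and I would blame the acid alone.

My layout is therefore the three acids plus an acid-free broth, each at 0, 10, 50 and 100 mM phosphate. With three independent starters, that makes 48 cultures, plus a cell-free blank for each medium. I'll bring each complete medium to pH 6, check it once sterile and equilibrated, and check again at harvest.

Next I'll tabulate ionic strength as half the sum of each ion's molarity times its charge squared, including counterions and whatever I titrate with. The relation base/acid = 10^(pH − pKa) gives the proportions. Acetate and propionate each bring about 0.10 M, succinate 0.25 M and full-strength phosphate another 0.13 M.

That rules out the salt table. Evening out sodium wouldn't even out ionic strength, and the salt might worsen inhibition. I'll make separate sodium chloride broths matching each acid's ionic strength. Should an acid prove sensitive to phosphate, I'll also test it with the phosphate swapped for salt of equal ionic strength.

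For analysis, each blank-corrected reading gets divided by its acid-free partner at the same buffer strength. A trend in those ratios is my warning, and I'll test it by fitting turbidity to acid, buffer and acid × buffer. Ionic strength goes in its own model because it largely follows from those two.

Finally, I'll pick the least buffer that limits drift to 0.2–0.3 units and see whether its neighbours agree. Consuming these acids can raise pH, so I'll try earlier readings or automatic titration before more phosphate. Any disagreement gets reported level by level with final pH, which might itself explain it.

Support for this interaction is slim, its mechanism is unsettled, and it varies with pH. I can't presume that 50 mM is safe, and switching to MES would need the same checks.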